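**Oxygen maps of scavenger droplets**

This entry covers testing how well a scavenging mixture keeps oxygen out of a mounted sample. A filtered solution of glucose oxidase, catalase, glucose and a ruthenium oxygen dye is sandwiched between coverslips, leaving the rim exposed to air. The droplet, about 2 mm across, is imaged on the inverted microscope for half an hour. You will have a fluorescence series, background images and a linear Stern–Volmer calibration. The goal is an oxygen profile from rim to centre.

1. Consider whether anything can settle. In dense bacterial droplets, oxygen-starved cells sink and dim the dye, mimicking oxygen, so their core must be masked in each frame. This mixture is fully dissolved, so keep every pixel.
2. Subtract the background and divide by the air-saturated signal to obtain F, because the calibration uses relative brightness.
3. Calculate c/c_sat = (F₀/F − 1)/(F₀ − 1), with F₀ the oxygen-free value of F. The standards apply everywhere because no sediment obscures the dye.
4. Average in rings from rim to centre to reduce noise.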